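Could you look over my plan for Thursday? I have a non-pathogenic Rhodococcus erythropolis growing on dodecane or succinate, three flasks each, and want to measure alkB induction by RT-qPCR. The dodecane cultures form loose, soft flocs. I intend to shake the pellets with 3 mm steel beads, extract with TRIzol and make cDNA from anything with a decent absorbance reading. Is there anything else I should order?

A fold change from those extracts could reflect unequal RNA damage as much as induction, because degraded RNA still absorbs well. Steel beads seldom leave Rhodococcus RNA intact, probably owing to shear.

Order lysozyme and a silica column kit. Drain about 10 mg of cells per flask; your soft flocs need no wash. Suspend each pellet in 100 µL of lysozyme at 40 mg/mL, with no SDS, and leave it for an hour at 37 °C. Keep both the dose and the time, as mild digestion can fail. Continue with the kit's lysis buffer and column. Drop the TRIzol, which performs poorly after lysozyme.

Use DNase, run controls lacking reverse transcriptase, and check that a gel shows crisp bands with 23S brighter than 16S. Try both substrates beforehand. If about nine preparations in ten are usable, grow one spare flask per triplicate, or two if it is nearer eight.

Strong induction should remain visible, but the hour's effect on transcripts is unknown. Check any modest difference against cells stabilized at harvest.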